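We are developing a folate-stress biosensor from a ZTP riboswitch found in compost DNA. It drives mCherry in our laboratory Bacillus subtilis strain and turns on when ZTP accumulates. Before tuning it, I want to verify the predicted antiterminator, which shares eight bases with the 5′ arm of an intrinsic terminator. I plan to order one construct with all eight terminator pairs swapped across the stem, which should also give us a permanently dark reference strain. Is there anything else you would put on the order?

Yes, I would order smaller mutants and a control for each, because your dark reference could come out bright. Swapping partners preserves complementarity, GC content and the U-tract, but accumulated swaps can still spoil termination. Four next to the loop may be enough, while the far end may tolerate more. The reason is unsettled, and a good predicted folding energy offers no assurance.

First, confirm which eight terminator pairs contribute their 5′ bases to the antiterminator. Design two ladders across them, one beginning nearest the loop and one at the opposite end. Each rung adds a single swapped pair. Spend your budget on the lowest rungs first, since jumping from one to four could miss every useful mutant.

Second, give every rung and the wild type a partner construct from which the aptamer, including the antiterminator's upstream strand, has been removed. Do not economize here. These partners reveal whether a bright strain simply has a bad terminator, which a U-tract mutant would leave unanswered.

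Third, read replicate cultures of the complete sensors with and without ZTP induction, together with the partners. For each partner, compute (F − B)/(C − B). Here F is its mCherry signal, B is cellular autofluorescence, and C is the signal from an equivalent terminator-free reporter. Accept a rung only if this readthrough stays near the wild-type value, relative to your noise and the sensor's range.

Finally, read each sensor beside its partner. An accepted rung that is dark in both conditions supports your antiterminator. Choose the smallest as your reference, and look for agreement from the other ladder. If sensor and partner are both bright, the terminator is damaged and the model remains untested. If only the sensor is bright, suspect misfolding with upstream sequence.

My numbers derive from a single terminator, and yours may differ. Should no accepted rung go dark, alter the antiterminator's upstream strand at positions that ZTP binding can spare.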